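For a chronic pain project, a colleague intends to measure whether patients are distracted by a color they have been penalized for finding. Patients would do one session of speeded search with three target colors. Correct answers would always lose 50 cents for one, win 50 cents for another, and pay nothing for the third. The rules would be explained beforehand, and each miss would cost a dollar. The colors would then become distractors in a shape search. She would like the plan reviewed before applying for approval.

Making misses the most expensive outcome is the usual way to keep people working, but here it reverses the manipulation. A patient who finds the losing color is 50 cents better off than one who misses it. Any later distraction could therefore reflect a reward for attending.

A fine is unnecessary in single-session color search with undisclosed, probabilistic 10-cent payoffs and negative feedback for misses. There, people get about two-thirds of losing-color trials right, with some decline late on, and the color later distracts no more than a trained neutral one. Continued responding is not established for large, certain, announced losses like hers. I would move to the milder version, as follows.

1. Give a $10 opening balance and run about 600 trials with an 800 ms deadline. Counterbalance the three colors and leave the payoff rules unexplained.
2. Make correct answers to the losing color cost 10 cents on 80% of occasions and earn 10 cents on the rest. Reverse those odds for the winning color, and leave neutral unpaid.
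3. Charge nothing for misses. Sound a beep for errors and display "Too Slow" for timeouts.
4. Draw each target from whichever colors have the fewest correct answers. This equalizes successful searches, though accuracy will still differ.
5. Follow with an unrewarded shape search, measuring slowing against the trained neutral color so that target history is shared.
6. Pilot the full training in patients. Plot accuracy and timeouts by color and block for each one, then ask which color lost money and whether they passed it up on purpose.

If patients stop answering, the first things to try are lower stakes or fewer trials. If neither their performance nor their replies show that they learned the loss, she should strengthen training before interpreting a lack of distraction. If either shows learning and they keep answering, she should run the main study with matched counts.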